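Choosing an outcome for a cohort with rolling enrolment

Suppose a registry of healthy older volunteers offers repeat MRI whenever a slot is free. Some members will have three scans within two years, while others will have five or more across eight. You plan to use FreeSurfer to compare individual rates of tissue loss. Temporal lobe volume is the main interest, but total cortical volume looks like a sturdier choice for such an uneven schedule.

These rates arise from fitting a line to each member's volumes, every one of which carries measurement error. When visits fall close together, small errors tilt the line sharply, so members with short records will supply many of the extreme slopes.

Switching to total cortical volume gains little or nothing. Like mean thickness, it captures change about as reliably as a typical region, probably because combining regions reduces true slope differences along with error.

Elapsed time is what helps most. With evenly spaced visits, reliability averages about 0.25 at two years, 0.5 at four, 0.7 at six and 0.8 at eight. Another evenly spaced scan inside the same window adds only about 0.02. For irregular visits, work from the actual dates.

1. Process everything with the longitudinal stream. The figures above assume it, and cross-sectional processing costs about 0.25 on average.
2. Select members with four or more scans spanning more than four years. For each candidate measure, fit individual lines on a percentage scale, giving slopes in percent per year.
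3. Calculate each member's T by summing the squared deviations of their scan times, in years, from their own mean time.
4. Estimate error variance, E, by pooling the squared residuals and dividing by the total number of scans minus two per member.
5. Adjust the slopes for age, sex, cohort and scanner. Subtract average E/T from their variance to obtain S.
6. Calculate S/(S + E/T) for every schedule in the registry, including the short ones. This is reliability, assuming linear change and independent errors.
7. Bootstrap members and rank total cortical volume among the regions on S/E. Credit it with better reliability only if it remains near the top.

Keep temporal volume as the main outcome, and use the free slots to bring members up to six to eight years of follow-up before comparing their individual rates.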